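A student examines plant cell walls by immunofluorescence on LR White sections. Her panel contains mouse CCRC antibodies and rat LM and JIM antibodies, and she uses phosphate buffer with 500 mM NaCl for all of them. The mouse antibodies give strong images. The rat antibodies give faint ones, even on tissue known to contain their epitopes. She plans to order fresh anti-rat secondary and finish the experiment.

LM and JIM antibodies can bind inconsistently at a salt concentration that CCRC antibodies tolerate well.

**1. Does the faint positive control prove that her secondary has failed?**

No. The antibodies that may be sensitive to salt are also the ones that need the anti-rat secondary. At 500 mM NaCl, either fault would dim both specimen and control.

**2. What should she change first?**

She should use 100 mM NaCl in 10 mM potassium phosphate, pH 7.2, for all LM and JIM washes. She must also dilute their secondary in it, since that solution bathes the bound primary. Her separate CCRC slides need no change.

**3. How can she identify the cause?**

She should label adjacent sections at 100 and 500 mM, varying nothing else and including positive and no-primary controls in each. Recovery of specific signal points to salt and calls for repeating the earlier work. Positive tissue that fails in both buffers points to the antibodies. The salt effect is known only from one laboratory's practice, so she should confirm it this way.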